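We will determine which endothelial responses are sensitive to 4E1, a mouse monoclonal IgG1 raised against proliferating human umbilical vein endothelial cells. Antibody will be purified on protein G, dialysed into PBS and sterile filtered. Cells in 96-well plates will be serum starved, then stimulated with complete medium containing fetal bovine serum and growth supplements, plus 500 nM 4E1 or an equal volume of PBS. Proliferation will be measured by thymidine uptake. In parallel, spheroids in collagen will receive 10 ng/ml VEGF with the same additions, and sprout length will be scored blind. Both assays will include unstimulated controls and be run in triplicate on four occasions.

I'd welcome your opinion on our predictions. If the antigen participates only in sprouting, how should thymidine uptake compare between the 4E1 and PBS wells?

Thymidine incorporation was established in dividing cultured cells such as lymphocytes and fibroblasts. It relies on cells salvaging external thymidine, becoming quieter on starvation and re-entering S phase when stimulated. Umbilical vein endothelial cells have these properties, although they tolerate prolonged starvation poorly. Any starvation losses or dilution of label by the medium will be shared by the antibody and PBS wells, and the unstimulated controls will show whether there is a useful response.

Using PBS as the comparator also assumes that immunoglobulin is otherwise inert. That can fail with leukocytes bearing Fc receptors, but resting umbilical vein endothelial cells have little or no classical Fc gamma receptor. Mouse IgG1 also activates complement poorly, so killing of antibody-coated cells in fetal bovine serum is unlikely. A concentration of 500 nM is about 75 µg/ml, which is substantial for a blocking antibody but small beside the milligrams per millilitre of protein in serum-containing medium. Nonspecific inhibition by the protein itself should be slight.

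Carryover from purification is the other candidate. Dialysis removes acidic elution buffer and any azide, and filtration removes microbes. Endotoxin survives both steps and these cells respond to it, but a marked fall in DNA synthesis in rich medium would generally require appreciable contamination. Nothing in this preparation suggests that, and the equal PBS volume accounts for dilution of the medium.

If the antigen participates only in sprouting, thymidine uptake should be essentially the same in the 4E1 and PBS wells, with both well above the unstimulated controls. Provided 4E1 blocks the antigen's function, VEGF-induced sprouts should be shorter. Unchanged uptake would itself argue against general toxicity, while an unexpected fall would warrant an endotoxin measurement and a similarly purified irrelevant IgG1 before assigning the antigen a role in proliferation.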